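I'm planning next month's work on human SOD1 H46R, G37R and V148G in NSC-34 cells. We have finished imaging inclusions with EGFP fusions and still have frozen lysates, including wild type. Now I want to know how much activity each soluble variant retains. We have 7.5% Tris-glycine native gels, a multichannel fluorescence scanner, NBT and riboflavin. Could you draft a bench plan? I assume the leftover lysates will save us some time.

Use those lysates for denaturing immunoblots, keep the EGFP plasmids for imaging, and build tdTomato fusions for the activity work. Your gels will not separate SOD1-EGFP from the cells' own mouse SOD1 well enough for densitometry. Your scanner would show only the fusion while the stain counted both enzymes, so a poorly active variant such as H46R could seem to retain activity that belongs to the host. SOD1-tdTomato runs far enough away to quantify.

**On day one,** transfect tdTomato versions of wild type, your three variants and inactive G85R, leaving one well untransfected. Prepare extra wild-type cells for a positive control with 0.5 µM CuATSM. Wherever you compare treated and untreated cells, pool and replate that transfection after six hours.

**On day three,** at around 48 hours, make cleared lysates in cold 100 mM Tris, pH 7.5, plus 0.1% Triton X-100 and protease inhibitors. Use a 4.5% stacking gel and a 7.5% resolving gel, both at pH 8.8. Run the undenatured samples at 4°C for 30 minutes at 60 V and 2.5 hours at 125 V. Scan tdTomato before staining the gel with NBT/riboflavin, then line up the images.

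**Before measuring,** inspect the untransfected and G85R lanes. Any clearing level with the fusions means you need a different gel percentage or run length. The case for tdTomato is qualitative and comes from a single cell line and gel system, so let these lanes decide. Also run serial dilutions and choose a load that keeps both signals linear.

**For the analysis,** mark monomers, dimers and oligomers. Even wild type may be only about 60% dimer, and mutants can be mainly monomer. Using the same species across lanes, divide background-subtracted clearing by fluorescence, with the mouse band excluded. Scale to that gel's wild type and tabulate dimer fractions separately. Report activity per soluble fusion, since differences in copper loading prevent you from inferring intrinsic catalysis.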